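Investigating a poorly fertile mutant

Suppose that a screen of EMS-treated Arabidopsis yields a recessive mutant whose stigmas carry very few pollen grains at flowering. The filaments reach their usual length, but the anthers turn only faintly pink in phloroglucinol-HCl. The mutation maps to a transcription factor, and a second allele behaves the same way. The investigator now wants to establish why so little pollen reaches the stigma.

Because a lignified endothecium helps an anther open, it is tempting to conclude that the pollen is trapped. However, phloroglucinol responds chiefly to coniferaldehyde residues, a small part of lignin. An anther can lose almost all its colour reaction, keep its lignin and split normally, while the pollen dies inside. Neither a second allele nor complementation excludes this, since one gene can affect walls and pollen independently.

Use at least three biological replicates alongside wild type. The first two steps decide the diagnosis.

1. Establish whether opening occurs. Cut sections of buds and fresh flowers at anther stages 11 to 13 and stain them with toluidine blue. Expect an open septum at stage 12 and an open stomium at stage 13. Follow pollen numbers throughout, since losses may begin after stage 11.
2. Examine the contents with Alexander stain. Use whole anthers, as a shed sample cannot separate trapped pollen from absent pollen. Purple grains contain cytoplasm, whereas green, collapsed shells have aborted.
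3. Test surviving grains for germination in vitro, and use DAPI to look for the normal three nuclei.
4. Clear anthers and record endothecium autofluorescence with identical confocal settings, using 405 nm excitation and 420–530 nm collection. Losing this signal as well as the stain supports reduced deposition. Keeping it suggests altered composition, which requires chemical analysis to prove.
5. Pollinate mutant pistils with wild-type pollen. Failure to set seed indicates an additional female defect. Then cross heterozygotes reciprocally with wild type, where fewer than 50% heterozygous progeny points to a gametophytic effect.

Closed or late-opening anthers holding pollen justify a diagnosis of failed dehiscence. Timely opening with collapsed grains indicates abortion, and the staining is then reported separately. How often the stain misleads is unknown, so each mutant needs examining. Until then, the cause of poor release remains undetermined.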